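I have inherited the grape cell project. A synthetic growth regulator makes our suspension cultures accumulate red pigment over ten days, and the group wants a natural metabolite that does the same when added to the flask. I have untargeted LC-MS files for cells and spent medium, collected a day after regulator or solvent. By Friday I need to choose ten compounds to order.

I am tempted to order the ten biggest cellular increases, but many will have nothing to do with pigment. I need a close analog of the regulator that gets into cells yet leaves them pale. A small targeted run of solvent, regulator and analog must come before the order.

After removing medium ingredients and solvent effects, I will run ANOVA with Tukey's test. First place goes to metabolites where the regulator differs from both controls and the analog resembles solvent. Other regulator–analog differences come second, and shared responses last.

Decreases count equally. A compound being exported could drop in cells and be too dilute in the flask for the peak picker. So I will integrate each candidate in the raw medium files by mass and retention time, with no intensity cutoff. A rise earns promotion, while an undetectable compound keeps its place.

This approach has thin support, from animal cells, and a drop may just mean consumption. Dosing the exact top compounds and measuring pigment and viability will tell me.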